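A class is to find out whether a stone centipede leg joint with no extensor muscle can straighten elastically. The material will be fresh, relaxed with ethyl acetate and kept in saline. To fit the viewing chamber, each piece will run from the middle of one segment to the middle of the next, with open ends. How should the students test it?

The obvious test, bending and releasing, presumes that a rival force has gone, and such forces often linger. A receptor engineered away from its hormone, for instance, can still respond to it weakly. In a detached millipede leg, the narrow coxa probably holds back enough hemolymph for bending to build pressure and mimic a spring.

That requires an enclosed space, however. These pieces are open on both sides of the joint, so displaced fluid simply escapes into the bath.

The ordinary test will therefore do. Hold one half-segment, bend the other to a consistent angle, release it and film the return. Expect extension within a fraction of a second, and read it as evidence of elasticity.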